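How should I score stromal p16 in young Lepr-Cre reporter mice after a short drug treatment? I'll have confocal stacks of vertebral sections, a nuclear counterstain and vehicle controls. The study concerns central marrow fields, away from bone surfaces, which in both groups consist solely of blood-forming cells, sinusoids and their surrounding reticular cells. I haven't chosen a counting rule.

Best answer: With a permanent lineage label, first ask whether its bearers could have turned into something else. The colour survives differentiation, so descendants can be counted under their ancestors' name. That happens after repeated marrow injury, when stroma gives rise to labelled adipocytes. These carry most of the p16 and SA-β-gal, making pooled counts overstate stromal senescence.

For that error to occur, such descendants must be in the fields being scored. Yours contain no fat cells in either group, and exclude the bone where labelled osteoblasts would sit. The labelled reticular cells are the stroma you want.

Use the ordinary double-positive count. Blind the images, apply one p16 threshold throughout, and divide p16-positive reporter cells by all reporter cells. Compare drug with vehicle using one value per mouse.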